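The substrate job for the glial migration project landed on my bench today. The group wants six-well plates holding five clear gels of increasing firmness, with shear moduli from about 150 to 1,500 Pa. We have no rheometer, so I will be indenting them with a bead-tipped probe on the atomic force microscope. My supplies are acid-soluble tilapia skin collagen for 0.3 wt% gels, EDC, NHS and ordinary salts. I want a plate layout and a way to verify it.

Using a different instrument leaves the chemistry unchanged, and my biggest decision is the NHS:EDC molar ratio. I would normally reach for 0.5, but stiffness loses its linear response there. At 0.1 it rises steadily before leveling off, so every well gets 0.1. I will also skip a low doubling series, since even 10 mM EDC would leave nothing stable to indent.

1. I will assign final EDC/NHS concentrations of 22/2.2, 37/3.7, 53/5.3, 77/7.7 and 100/10 mM to five wells. The sixth gets 50/5 mM as a calibration point.
2. I will make the crosslinkers fresh in water with NaCl, matching salt across wells. The collagen remains in dilute HCl at pH 3, with no neutralizing buffer, because that would encourage cloudy fibrils.
3. After chilling both solutions on ice, I will combine them, shake about 20 times, spin for one minute at 1,000 rpm and 4 °C, and put the tube back on ice.
4. Each well is about 35 mm across, so I will promptly pour 2 mL and leave the plate overnight at 25 °C.
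5. Next morning I will do six PBS washes of 40 minutes each. The gels should be transparent and about 1.5 mm thick. Thinning or erratic readings would point to insufficient crosslinker.
6. At 24 hours I will indent several spots per well under PBS at 37 °C. A Hertz fit gives Young's modulus E, and for a nearly incompressible gel the shear modulus is about E/3. I expect roughly 150, 800 and 1,500 Pa in shear at 22, 50 and 100 mM.
7. I will correct the doses by interpolating between adjacent wells, since the slope eases above 50 mM.

Those expectations come from rheometry on one laboratory's collagen, so indentation may agree only roughly. I will recalibrate whenever the lot, salt or pH changes. Cells will go on top of fresh plates, with vitronectin as my first coating to try.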